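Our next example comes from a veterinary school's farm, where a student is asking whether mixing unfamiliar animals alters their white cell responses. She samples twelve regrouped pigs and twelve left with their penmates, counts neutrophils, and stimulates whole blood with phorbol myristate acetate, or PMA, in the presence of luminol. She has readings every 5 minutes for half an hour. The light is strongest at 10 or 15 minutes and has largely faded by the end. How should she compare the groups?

These curves arise because PMA drives neutrophils to make oxidants, which react with luminol and give off light. The glow builds and then dies away, and a useful recording has to cover both phases.

When would half an hour fail? Think of horse whole blood, which, with about 0.9 µM PMA at 37.5 °C, appears to peak only after 50–60 minutes. There you would record for 90 minutes or more, since an early stop makes a late response look small.

But she has sampled pigs. Their peak falls just where we expect it for that species, and she has watched the decline. Her window is adequate, and she can analyse what she has.

She divides every reading by that animal's neutrophil count, so that having more cells is not mistaken for having more active cells. Then she fits a mixed model with group, time and their interaction, a random intercept for each pig, and autoregressive errors. Peak height and area under the curve follow as secondary summaries, both taken from the existing thirty minutes.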